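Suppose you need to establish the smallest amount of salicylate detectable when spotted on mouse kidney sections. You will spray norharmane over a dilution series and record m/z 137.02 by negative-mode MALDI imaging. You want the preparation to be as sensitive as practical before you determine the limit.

**What should you add to the matrix?**
Add 5 mM peracetic acid, which multiplies spotted salicylate signal in kidney by roughly 1.5 to 3.

**Why not screen 1, 10 and 100 mM?**
You would miss the useful range. The lowest dose hardly helps, and 10 mM gives half the plain-matrix signal or less.

**How do you settle the recipe?**
Compare raw intensities from equal 1 mM salicylate spots, spraying three times each with and without 5 mM. Absent a gain beyond scatter, check the stock and try 2, 3.5 and 7 mM. Determine your limit with whichever preparation reliably wins, including plain matrix.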